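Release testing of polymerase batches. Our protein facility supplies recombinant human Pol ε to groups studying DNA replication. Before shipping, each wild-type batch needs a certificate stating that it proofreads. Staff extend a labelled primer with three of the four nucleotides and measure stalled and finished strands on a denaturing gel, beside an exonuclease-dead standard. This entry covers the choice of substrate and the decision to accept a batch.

1. Choose a single template A, G or T and exclude its complement. Avoid C, where good batches insert mostly A and read through much like the dead standard, inviting false rejection.
2. Supply the other dNTPs at 200 µM, because scarce nucleotides mask the contrast.
3. Match polymerase activities and use several-hundredfold excess DNA to limit rebinding.
4. Calculate 100 × finished / (finished + stalled). Accept batches clearly below the standard, since proofreading lowers this value.
5. Qualify each substrate with a trusted batch beforehand, because results vary among laboratories.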